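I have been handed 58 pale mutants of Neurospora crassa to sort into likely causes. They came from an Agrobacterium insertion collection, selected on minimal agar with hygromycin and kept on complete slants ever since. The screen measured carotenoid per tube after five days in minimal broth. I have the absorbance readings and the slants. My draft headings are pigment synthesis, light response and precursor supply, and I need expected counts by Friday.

I need a heading for auxotrophs too. Minimal selection seems to exclude them, but those plates also carried bacteria and untransformed hyphae, which might have fed them. That explanation is unproven, so I will test growth directly. Any survivor would barely grow in my broth and almost certainly score as pale, which concentrates such strains among the hits.

I will purify single spores on complete medium, confirm that bacteria are absent, and spot equal numbers of washed spores separately on minimal and complete agar, including the parent. Strains needing complete medium get nutrient rescue tests before I report counts.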